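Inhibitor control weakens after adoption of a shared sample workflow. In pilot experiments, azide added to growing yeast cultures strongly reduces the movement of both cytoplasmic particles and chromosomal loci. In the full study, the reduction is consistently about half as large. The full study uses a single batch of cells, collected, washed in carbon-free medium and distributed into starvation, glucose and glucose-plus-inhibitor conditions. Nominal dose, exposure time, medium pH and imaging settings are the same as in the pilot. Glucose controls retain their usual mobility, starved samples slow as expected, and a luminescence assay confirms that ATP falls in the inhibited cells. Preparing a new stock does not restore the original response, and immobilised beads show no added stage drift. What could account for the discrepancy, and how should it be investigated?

The likeliest cause is the carbon-free wash. Azide added directly to growing yeast, as in the pilot, slows particles and loci much more than the same dose given in glucose medium after a sugar-free wash. Direct addition probably acidifies the cytosol more, which can shrink cells and restrict movement with little ATP loss, although why washing protects them is unknown. ATP can therefore fall while slowing stays modest. The glucose controls show that the baseline is intact, but say nothing about inhibitor sensitivity.

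A second possibility is the move into fresh medium. Azide blocks respiration, so replenished glucose may support more fermentative ATP production than the partly spent pilot medium did. A fall in ATP does not establish that it fell as far or as fast. Medium exchange also removes secreted weak acids, which could contribute to cytosolic acidification even at matched external pH. Less likely, redistribution has changed the cell density and thus the effective dose.

To separate these, split one growing culture four ways: unwashed, spun and returned to its own medium, washed in fresh glucose medium, and washed in carbon-free medium before refeeding. Test each with and without azide at matched density, on three days. Weakening only after the carbon-free wash implicates starvation history, weakening after both washes implicates fresh medium, and weakening in all spun samples implicates collection itself. Measure ATP in rapidly quenched samples, cytosolic pH with calibrated pHluorin, and cell volume alongside mobility at about 5, 15 and 30 minutes. To test the pH explanation, titrate potassium sorbate to the cytosolic pH reached after direct addition. If that reproduces the slowing with ATP largely intact, the pilot result need not reflect ATP loss.

If the wash is responsible, keep the shared workflow when the aim is to mimic starvation's ATP drop, since washed cells given azide resemble starved cells in both ATP and pH. To recover the stronger response, divide the culture first and add azide directly, washing only the other portions in their destination media, ideally by rapid filtration. If that response is needed after a shared wash, test 30 to 60 minutes of recovery in glucose before treatment. If fresh medium is responsible, add azide directly to the culture, or use 10 mM azide with 20 mM 2-deoxyglucose without glucose as a separately defined depletion control. Keep the pilot and full-study inhibitor data separate, since they represent different treatments.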